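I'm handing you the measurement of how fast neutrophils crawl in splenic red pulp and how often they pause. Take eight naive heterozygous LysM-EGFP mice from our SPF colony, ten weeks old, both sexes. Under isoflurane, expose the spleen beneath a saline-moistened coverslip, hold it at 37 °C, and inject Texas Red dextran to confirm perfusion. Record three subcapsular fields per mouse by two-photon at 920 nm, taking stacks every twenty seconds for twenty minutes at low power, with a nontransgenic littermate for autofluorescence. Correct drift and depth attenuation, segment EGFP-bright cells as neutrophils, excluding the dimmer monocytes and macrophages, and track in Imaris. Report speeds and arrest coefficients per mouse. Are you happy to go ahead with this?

Cell identity deserves the closest look, because LysM-EGFP also labels monocytes and macrophages, and the subcapsular red pulp holds plenty of both. Counting those slower cells as neutrophils would lower speeds and inflate arrest coefficients. However, neutrophils are typically several times brighter in this line, and you correct depth attenuation before selecting bright cells, which addresses the main way a shallow monocyte could pass for a deep neutrophil. The nontransgenic littermate covers the strong autofluorescence of red pulp macrophages. Some overlap may remain, but probably little in naive mice, and adding a Ly6G antibody could itself disturb the cells being measured.

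The preparation could also create pauses through cooling, compression or poor blood flow. Holding the tissue moist at 37 °C and confirming perfusion with dextran deals reasonably with those risks. Dextran outside vessels is expected in the spleen's open circulation and would not by itself indicate damage. Low power at 920 nm for twenty minutes is unlikely to cause much injury, and laser-induced swarming would be conspicuous in the recordings.

As for tracking, a neutrophil crawling at roughly ten micrometres per minute moves only three or four micrometres between stacks, which is less than its diameter, so links should be reliable. Cells carried in flowing blood will mostly pass too quickly to track, which suits a measurement of crawling. Pauses shorter than twenty seconds will be missed, but about sixty frames is adequate for a conventional arrest coefficient. Blood and the capsule limit imaging depth, although the red pulp you want lies directly beneath that capsule.

I am happy to go ahead as planned. None of these risks looks large enough to justify a change, and I am fairly confident we will get sound speeds and arrest coefficients for subcapsular red pulp neutrophils.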